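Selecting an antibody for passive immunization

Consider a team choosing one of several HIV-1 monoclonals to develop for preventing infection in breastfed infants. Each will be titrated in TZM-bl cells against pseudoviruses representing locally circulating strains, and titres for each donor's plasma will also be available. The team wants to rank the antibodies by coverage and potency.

Conventional cutoffs can mislead when the task is to explain a donor's plasma breadth, because an antibody may track that plasma while plateauing below 50% inhibition. This team, however, is choosing an antibody for prevention. A plateau that low leaves most infection unblocked, so it properly counts against a candidate, whatever its resemblance to plasma. Determine IC50 and IC80 for each virus, record maximum inhibition, and calculate coverage at the same concentration limit for every antibody. Advance the one that reaches these thresholds on the most strains at the lowest concentrations.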